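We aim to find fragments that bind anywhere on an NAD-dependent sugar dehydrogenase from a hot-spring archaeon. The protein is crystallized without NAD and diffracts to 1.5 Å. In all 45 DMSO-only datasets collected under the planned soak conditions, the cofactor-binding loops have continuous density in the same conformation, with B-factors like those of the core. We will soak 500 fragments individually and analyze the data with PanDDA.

The screen will use the existing apo crystals. A missing cofactor causes trouble when it leaves nearby loops mobile, because PanDDA then flags their variation between crystals as events. Here those loops are ordered and alike throughout the solvent-only datasets. The ground state is already reproducible in that region, so there is no reason to develop NAD co-crystals.

We will build a complete ground-state model from the control data, including any ordered terminal residues. Fragments will be soaked at the same DMSO concentration and for the same time as the controls, with no substrate or inhibitor present. All datasets will be processed consistently against that model and submitted to a standard PanDDA run.

Each event map will be inspected for a shape that matches the soaked compound and for plausible contacts before a ligand is modeled and refined. Extra density next to a convincing ligand will be assessed as a possible change in protein conformation. Hits will be grouped by site and reported as binders pending activity assays. Those in the NAD pocket will also need selectivity testing.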